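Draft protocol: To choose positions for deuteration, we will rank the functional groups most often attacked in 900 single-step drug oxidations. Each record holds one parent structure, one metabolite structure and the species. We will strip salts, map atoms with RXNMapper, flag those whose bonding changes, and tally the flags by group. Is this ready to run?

Comments: Not quite, because the products contain material that the inputs do not supply. A program asked to trace origins through an incomplete record may borrow a source from whatever is available, and so report changes that never occurred.

Here the missing source is the oxidant. RXNMapper can assign an existing carbonyl oxygen to a new hydroxyl, flagging an untouched carbonyl. Your tally could then promote groups that need no protection.

Such borrowing is probably why RXNMapper gets only about half of these unbalanced pairs exactly right, against two-thirds for maximum common substructure (MCS) alignment, and gives about three times as many partly correct labels. LocalMapper matches MCS, so the weakness is not common to all learned mappers. The evidence covers one database. Revise as follows.

1. Standardise charges and tautomers, then align each pair by MCS.
2. Where the metabolite is larger and contains the parent, flag the atom gaining a neighbour.
3. Before tallying, check about 140 random records by hand, counting exact, partial and neighbour-only matches separately.
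4. Inspect partial matches for parent atoms mapped into added groups.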